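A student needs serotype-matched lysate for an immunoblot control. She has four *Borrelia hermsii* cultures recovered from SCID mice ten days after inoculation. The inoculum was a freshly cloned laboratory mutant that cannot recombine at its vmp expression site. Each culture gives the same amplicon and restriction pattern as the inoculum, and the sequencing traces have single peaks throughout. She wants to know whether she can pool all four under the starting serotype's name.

Start from where a second serotype could come from. It either enters with the inoculum or arises during growth. If all cells grow equally and variants are rare, their fraction is approximately f = f0 + r × g, where f0 is the starting fraction, r is the switching rate per generation, and g is the number of generations.

In wild-type *B. hermsii*, spontaneous gene conversion keeps r above zero even without antibodies. The formula can then be too reassuring, and one should plan for most day-10 SCID cultures to be detectably mixed.

This strain, however, cannot recombine at the expression site, so r is effectively zero. Fresh cloning makes f0 effectively zero too. Both terms vanish however many generations pass, leaving no variants for unequal growth to enrich. The prediction is one restriction pattern and a clean trace, which is what she has.

She can therefore take the typing at face value. She should pool the four cultures, confirm the protein by immunoblot as usual, and label the lysate with the starting serotype. An earlier harvest is unnecessary.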